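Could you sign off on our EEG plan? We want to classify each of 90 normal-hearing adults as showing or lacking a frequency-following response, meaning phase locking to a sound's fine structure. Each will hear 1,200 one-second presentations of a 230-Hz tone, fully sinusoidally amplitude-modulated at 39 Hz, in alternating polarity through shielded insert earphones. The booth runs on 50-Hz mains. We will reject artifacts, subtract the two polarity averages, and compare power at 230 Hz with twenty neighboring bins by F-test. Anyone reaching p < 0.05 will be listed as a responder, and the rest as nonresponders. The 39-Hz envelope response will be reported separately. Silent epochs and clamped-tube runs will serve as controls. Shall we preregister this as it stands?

I need to work out what reaches the ear and what survives the subtraction. Mains harmonics at 200 and 250 Hz miss the carrier and its neighbors, assuming 1-Hz bins. The sixth envelope harmonic, 234 Hz, falls among those neighbors, but subtracting polarities should largely cancel it. Electrical leakage survives subtraction, but shielding and clamped tubes address it. None of that stops me.

The modulation does more than supply an envelope, though. It makes the sound three tones, at 191, 230 and 269 Hz, with each sideband half the carrier's amplitude. All three invert with polarity, so locking to any of them is a fine-structure response, yet the plan tests just one.

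Would the strongest tone be enough? From auditory physiology, I know that the scalp response sums several generators with different delays. At 230 Hz, a difference of about two milliseconds puts two of them in opposition, and the resulting dips fall at different frequencies in different people. Someone could therefore show little at the carrier and a clear sideband response. Averaging 1,200 trials reduces noise but cannot restore a cancelled signal. I cannot say how often this would happen, but it is a real risk when labeling individuals.

I also see a limit to the clamp. It removes the sound, so it abolishes the cochlear microphonic along with neural activity. That hair-cell potential survives subtraction and could pass both controls. It is usually small at this frequency with moderate levels and scalp electrodes, so I would not redesign around it.

Finally, the threshold limits false positives to about 5% of people without a response, but says nothing about misses. In normal-hearing adults, I expect missed responses to outnumber true absences.

I would not sign this as it stands. I would preregister a single pooled F-test across 191, 230 and 269 Hz, using local noise bins free of mains and envelope harmonics, and label those who fail it as having no response detected.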